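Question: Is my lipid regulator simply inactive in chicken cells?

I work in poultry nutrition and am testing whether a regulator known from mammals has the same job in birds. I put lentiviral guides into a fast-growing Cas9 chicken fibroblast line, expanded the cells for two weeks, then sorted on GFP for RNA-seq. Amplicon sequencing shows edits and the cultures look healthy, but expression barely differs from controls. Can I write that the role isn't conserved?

Best answer: Not yet, because two weeks may be too late. Dividing, edited pools can respond strongly at days 3–5 and look normal by the end of the first week. Functional cells may take over, or the mutants may adjust, and neither GFP nor detectable edits rules that out. Transduce again and collect knockouts and controls together at about day 4 (day 2 if the gene proves essential). Until then, your negative is unresolved. Experience varies between labs and the timing comes from mouse cells, so check it by collecting on days 3, 5 and 7 too.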